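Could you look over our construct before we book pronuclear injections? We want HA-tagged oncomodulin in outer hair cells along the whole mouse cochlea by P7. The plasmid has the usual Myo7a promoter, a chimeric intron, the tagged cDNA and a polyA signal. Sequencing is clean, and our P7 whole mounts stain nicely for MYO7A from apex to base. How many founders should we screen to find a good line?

More founders are unlikely to help, because the promoter needs replacing. It copies the canonical Myo7a isoform, so expect bright inner hair cells, faint apical outer hair cells and virtually blank basal ones. Your staining also detects other isoforms, and the basal protein probably originates at a separate start site.

Reclone as CAG, loxP-stop-loxP, HA-oncomodulin and polyA, and breed carriers to Gfi1-Cre mice. At P7, stain for HA and score inner and outer hair cells separately in each turn. Keep a line only if its outer rows are labeled through to the base.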